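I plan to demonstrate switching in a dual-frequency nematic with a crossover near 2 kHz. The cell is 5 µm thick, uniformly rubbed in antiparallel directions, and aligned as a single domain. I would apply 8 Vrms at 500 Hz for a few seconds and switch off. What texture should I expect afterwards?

You are imposing an orientation and trusting what follows its release. That can fail when a barrier protects an unwanted arrangement, which probably survives the forcing in some form. In surface-patterned cells, a disclination grid can partly return after low-frequency drive, so it is first disrupted by sweeping down through the crossover.

Your uniformly rubbed cell holds no such network, and its pretilt selects one direction of tilt. This is the ordinary, reversible Fréedericksz response. Expect the cell to darken between crossed polarizers, with the rubbing at 45 degrees to them, and then recover its original uniform colour. Apply your 500 Hz drive directly and switch off as planned.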